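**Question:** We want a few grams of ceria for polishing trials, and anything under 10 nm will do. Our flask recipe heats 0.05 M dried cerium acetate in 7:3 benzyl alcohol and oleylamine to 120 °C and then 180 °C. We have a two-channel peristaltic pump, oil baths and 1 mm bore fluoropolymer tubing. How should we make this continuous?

**Best answer:** You will be creating a solid inside a narrow passage. Particles born there tend to lodge and collect others unless something keeps them moving. Your mixture, pumped alone, will clog the hot tubing, and you might decide that the recipe only works in a flask.

Feed water alongside it and let the water boil. The steam probably drives the organic droplets onward while they go on reacting, so leave off any back-pressure regulator.

Join precursor at 2 mL/min and water at 1.5 mL/min in an unheated T. Follow with 3 m at 120 °C, 3 m at 180 °C and 3 m for cooling. Secure the open outlet in a vented receiver behind a hood shield. After washing with ethanol and cyclohexane, expect about a gram of 6 nm powder per hour.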